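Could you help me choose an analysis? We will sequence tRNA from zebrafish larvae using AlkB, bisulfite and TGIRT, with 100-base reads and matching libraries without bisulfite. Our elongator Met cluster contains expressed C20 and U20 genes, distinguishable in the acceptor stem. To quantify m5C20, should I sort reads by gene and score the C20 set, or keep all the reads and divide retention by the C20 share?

Sort them. The reason lies in what your second option assumes, which is that one part of a mixture adds to the denominator and nothing to the numerator. Whenever that part can imitate the signal, a dilution correction credits its contribution to the other part and then scales it up.

Your U20 transcripts can do this. A modified uridine there, probably acp3U, withstands AlkB and often comes out as C with TGIRT. For illustration, if half the transcripts have U20 and half of those are misread, you get 25% retention with no m5C. Your correction would report 50%.

So U20 members can create retention as well as dilute it. Sort on acceptor-stem differences that remain readable after conversion, and ignore position 20 while sorting, or the miscalls will land in your C20 set. Measure how often the U20 set reads as C in the AlkB-only library. Call m5C only if the C20 set retains C after bisulfite. Until then, avoid even the phrase "modified cytosine", since the base responsible may be a uridine.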